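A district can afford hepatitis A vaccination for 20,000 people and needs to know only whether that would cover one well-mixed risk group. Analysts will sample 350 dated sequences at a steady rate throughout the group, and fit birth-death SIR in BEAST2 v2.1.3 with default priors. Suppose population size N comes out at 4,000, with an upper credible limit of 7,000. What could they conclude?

Patchy sampling is the familiar objection, but collection will cover the whole group. A subtler matter is that N must be disentangled from a multiplier, the per-pair transmission rate β. Quantities known chiefly through their product can be wrong in opposite directions without spoiling the fit. With this configuration, N can be about fivefold high and β tenfold low, for unknown reasons. Results differ among labs, so anyone needing the actual values should check them by approximate Bayesian computation with a tree-shape kernel.

The district, however, needs only a ceiling. If the bias is absent, even the upper limit falls well short of 20,000. If it is present, the group is smaller still. Overestimation cannot make an inadequate budget look adequate, so a second analysis aimed at it would not change the decision. The analysts should run the fit as planned and, given that result, report that the budget covers the group's susceptible members, since N does not count people who were immune before the outbreak.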